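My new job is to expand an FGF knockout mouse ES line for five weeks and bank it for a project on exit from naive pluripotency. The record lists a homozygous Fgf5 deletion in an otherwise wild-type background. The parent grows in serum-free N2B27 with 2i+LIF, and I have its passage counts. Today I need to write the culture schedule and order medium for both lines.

A hasty plan would get the gene wrong and put these cells in serum unnecessarily. It is Fgf4-null cells that, on limited evidence, can slow severely over long periods in serum-free 2i+LIF despite MEK inhibition. I would give those 10% fetal bovine serum and take it away at least a day before experiments. My line lacks Fgf5, which naive cells barely express, and its Fgf4 is intact. I will therefore order the normal serum-free medium, follow the parental schedule and count at each split as I always do.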